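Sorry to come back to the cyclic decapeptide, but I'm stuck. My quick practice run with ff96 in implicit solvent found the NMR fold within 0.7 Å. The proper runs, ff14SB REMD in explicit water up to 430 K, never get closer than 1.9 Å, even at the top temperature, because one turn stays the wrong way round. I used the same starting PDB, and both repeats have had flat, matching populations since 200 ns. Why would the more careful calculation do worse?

My best bet is that the turn is kinetically trapped, though that needs testing. Reversing a turn in a ring can require neighbouring psi angles to flip together, and with ff14SB, 430 K may be too cool for that. Both repeats share the same start and barrier, so they can agree without being converged. The practice run had different torsion parameters and no water to slow it down.

First compare phi and psi across the turn with the NMR model, and follow the differing angles through each continuous replica. Look for two psi angles changing together, or one psi and the following phi, a flipped peptide plane as between type I and type II turns. Absent or one-way transitions mean the populations haven't equilibrated.

Rule out a wrong isomer or build error too. Measure all ten omega angles and check the stereocentres in the NMR model, the starting PDB, the best ff96 frame and the ff14SB runs, both before and after equilibration. Look especially at bonds preceding proline or N-methyl residues, any D-residues and the ring closure. Confirm that the topology contains the closing bond with no leftover terminal atoms. If anything differs, rebuild it and hold it with temporary torsion restraints through minimisation and heating.

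Before paying for another REMD run, compare your ensemble directly with the NOEs and couplings around that turn. If few restraints define it, your version may fit equally well.

Then solvate the good ff96 structure and run several unrestrained 50 to 100 ns simulations with ff14SB. If the turn holds, suspect sampling. Keeping the force field and solvent fixed, raise the ceiling to 500 K or beyond at constant volume, until the turn crosses repeatedly, checking that the amides keep their isomers. If the wrong turn loses population at 300 K, that points to trapping. You can also seed REMD with both folds, run metadynamics on the stuck torsions or, purely as a diagnostic, substitute ff96's psi parameters into ff14SB.

If the wrong turn still dominates despite crossings both ways, suspect the force field and try RSFF2, or ff19SB with OPC water. Since ff96 favours extended structure, it could get a hairpin-like fold right through a fortunate bias.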